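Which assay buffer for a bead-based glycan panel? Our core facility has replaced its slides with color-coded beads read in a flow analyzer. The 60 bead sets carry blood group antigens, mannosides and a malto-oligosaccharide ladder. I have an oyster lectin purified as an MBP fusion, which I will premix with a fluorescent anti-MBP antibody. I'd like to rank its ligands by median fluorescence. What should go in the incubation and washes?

**Best answer:** Supplement PBS/BSA with 10 mM maltotriose for incubation, and put 1 mM in every wash. Otherwise MBP itself binds your ladder.

Maltose is the tempting blocker, but even 10 mM, roughly 10,000 times its Kd, can leave signal on immobilized maltotriose and longer chains. Those ligands bind more tightly, and crowded beads probably add avidity. Free maltotriose competes about six times better.

This recipe comes from limited slide evidence, so verify that MBP alone goes dark on your beads. Any real α-glucan binding by the lectin may also be suppressed.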